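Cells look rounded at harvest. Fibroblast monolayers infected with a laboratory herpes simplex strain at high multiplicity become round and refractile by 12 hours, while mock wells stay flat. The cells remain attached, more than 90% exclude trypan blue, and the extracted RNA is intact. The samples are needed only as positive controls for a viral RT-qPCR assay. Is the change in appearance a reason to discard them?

No, keep them. Rounded, refractile cells at 12 hours are the expected cytopathic effect of herpes simplex at high multiplicity, as the virus reorganizes the cytoskeleton and loosens adhesions. Flat mock wells, good dye exclusion and intact RNA all fit a productive infection harvested before lysis. Immediate early, early and late transcripts should all be readily detectable.

A few steps will make the RNA a dependable control:

- Treat it with DNase and run a reaction without reverse transcriptase. Viral DNA is abundant by now and most HSV genes lack introns, so primers usually cannot distinguish genomes from cDNA. A gap of at least five cycles puts the DNA contribution at about 3% or less. If the gap is smaller, repeat the digestion.
- Run a tenfold dilution series of the cDNA. Look for 90 to 110% efficiency, then choose a dilution giving a Cq of about 22 to 28, since a very strong control can hide a loss of sensitivity.
- Include the mock RNA and a water control, and check for a single melt peak if you use SYBR.
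- Store the RNA in single-use aliquots at minus 80 °C, and add the positive control to the plate last to limit carryover.

Don't be alarmed if GAPDH or actin comes up later than in the mock samples. HSV degrades host mRNA and suppresses host transcription, so that shift is expected and does not affect their use as positive controls.

For future harvests, the same time point is fine. Rounded cells wash off easily, so aspirate gently and add lysis buffer directly to the well.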